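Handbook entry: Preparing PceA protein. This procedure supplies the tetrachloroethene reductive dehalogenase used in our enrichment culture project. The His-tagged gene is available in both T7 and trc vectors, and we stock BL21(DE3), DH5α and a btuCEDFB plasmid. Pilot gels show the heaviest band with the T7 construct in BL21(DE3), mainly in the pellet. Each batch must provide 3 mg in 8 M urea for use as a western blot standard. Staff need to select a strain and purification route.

Routine T7 expression in BL21(DE3) can give abundant but barely active reductive dehalogenase. When activity matters, that favors trying trc in DH5α with a high-copy B12 uptake helper. A denatured blot standard needs no cofactors, so the routine approach is right here.

1. Induce the T7 construct in BL21(DE3), because it yields the most protein.
2. Work in air without B12 or helper, since loading is irrelevant.
3. Dissolve washed inclusion bodies in 8 M urea and purify on nickel resin, which binds unfolded tagged protein.
4. Check purity and concentration, because these determine the standard's accuracy.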